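Living things do not start afresh when an experiment begins. Earlier conditions leave states that persist through even a carefully standardised test.

Cereal breeders meet this when they freeze leaves and use chlorophyll fluorescence to rank varieties for hardiness. Freshly cold-hardened leaves predict winter survival poorly, while undamaged late-winter leaves do better, possibly because their membranes first need natural frosts. The sampling date helps determine what the test can reveal.

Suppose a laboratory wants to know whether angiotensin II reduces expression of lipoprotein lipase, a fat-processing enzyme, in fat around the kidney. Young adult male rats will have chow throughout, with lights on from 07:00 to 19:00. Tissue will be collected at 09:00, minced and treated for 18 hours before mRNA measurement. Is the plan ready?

This plan also removes tissue at one point in a natural cycle and tests it later. The fat stands in for the leaf, and the hour for the season. If it arrives unready to respond, a real hormonal effect will be missed.

Leaves cannot tell us the right hour, which has to be learned from rats. The sparse evidence is that suppression appears in fat taken 6 or 12 hours after lights-on, but not at lights-on or mid-dark, even with food available. Changing supplies of a signalling protein, phospholipase C β4, are probably responsible. The proposed hour is untested and close to an unresponsive one. Move collection to 13:00, and keep chow available even in transport cages.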